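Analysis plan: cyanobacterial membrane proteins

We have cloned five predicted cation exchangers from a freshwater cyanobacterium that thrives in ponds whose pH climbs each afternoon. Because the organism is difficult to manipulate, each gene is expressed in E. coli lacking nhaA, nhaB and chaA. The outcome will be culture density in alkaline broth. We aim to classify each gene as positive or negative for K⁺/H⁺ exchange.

Added potassium improves this host's own alkali tolerance, so growth at pH 8.0 with the customary 87 mM KCl cannot identify an active gene. Raising the pH to 8.5 can suppress true positives too. Our primary endpoint will therefore be OD600 at 24 hours, at pH 8.0, without added KCl.

Broth will contain 10 g tryptone and 5 g yeast extract per litre, which supply enough potassium, plus 100 mM HEPES–Tris. No NaCl, KOH or NaOH will be used. Precultures grown without KCl at pH 7.0 to OD600 1.0 will be inoculated at 1% and incubated at 37 °C.

A run will count only if every strain grows at pH 7.0 and, at pH 8.0, a known K⁺/H⁺ antiporter rescues while the empty vector and a Na⁺(Li⁺)-only antiporter fail. Otherwise we will find the mildest pH between 7.5 and 8.5 that separates these controls.

Evidence for these conditions is limited and may not extend to cyanobacterial proteins. Negatives will be retested with 87 mM KCl, and positives confirmed by acridine orange dequenching in everted vesicles.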